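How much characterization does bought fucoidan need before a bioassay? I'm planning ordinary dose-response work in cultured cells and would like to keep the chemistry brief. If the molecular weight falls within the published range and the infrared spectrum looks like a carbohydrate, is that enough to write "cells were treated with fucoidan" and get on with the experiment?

No. You can get both results from a powder with no detectable fucoidan. There is an ApexBio product that measures roughly 10 kDa by SEC-MALS but is nearly sulfur-free, has no detectable fucose and shows only mannitol on sugar analysis. The mannitol accounts for its carbohydrate bands, while the size reading remains unexplained.

Unless your lot has independent composition data, do three things before dosing.

First, take an ATR-FTIR spectrum and shelve the lot if there is no sulfate band at about 1210–1260 cm⁻¹.

Second, hydrolyze 10 mg (2 M trifluoroacetic acid, 120 °C, 2 hours), dry it, redissolve it and run HPAEC-PAD with standards that include fucose, glucose and mannitol. Don't skip this, because even a powder with the sulfate band can have a sugar profile that is two-thirds glucose.

Third, get combustion values for carbon and sulfur. Sulfates per sugar are about 2.25 × (%S/%C), assuming six-carbon sugars and fully bound sulfur. Fucose-rich products approach one, whereas glucose-rich ones can sit near 0.1.

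Write "fucoidan" if you find fucose as a major sugar with substantial sulfate. If you don't, replace the powder or name its actual contents.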